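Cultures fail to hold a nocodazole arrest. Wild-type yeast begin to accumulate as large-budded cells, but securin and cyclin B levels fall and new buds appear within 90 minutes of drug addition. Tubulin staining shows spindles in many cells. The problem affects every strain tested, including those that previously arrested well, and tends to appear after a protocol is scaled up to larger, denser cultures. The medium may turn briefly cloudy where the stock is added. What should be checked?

Check first that the nocodazole is staying dissolved. Cloudiness suggests precipitation, and surviving spindles indicate too little active drug.

Prepare a fresh 1.5 mg/ml stock in dry DMSO and dilute it 100-fold into warm, rapidly swirling YPD, giving 15 µg/ml and 1% DMSO. Then add the cells. Dense cultures arrest less reliably, so start at an OD600 of 0.2 to 0.4, and add another half dose after an hour if needed. Store the stock in single-use frozen aliquots.

To separate the causes, compare old and fresh stock in small cultures at low and high density. Expect about 90% large-budded cells, stable securin and no spindles at two hours.

If escape persists, include 30 µg/ml benomyl, or use Cdc20 depletion when unattached kinetochores are not required.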